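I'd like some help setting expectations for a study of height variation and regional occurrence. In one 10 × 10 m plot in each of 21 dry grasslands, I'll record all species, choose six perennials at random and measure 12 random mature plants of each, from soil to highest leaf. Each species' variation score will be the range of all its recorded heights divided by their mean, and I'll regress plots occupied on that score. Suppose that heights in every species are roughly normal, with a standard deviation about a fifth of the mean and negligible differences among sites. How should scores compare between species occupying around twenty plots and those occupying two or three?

I can't see the ruler doing much harm, since a few millimetres of error is small beside a 20% standard deviation. The random draw, though, does something besides choosing species: it sets their sample sizes. A species in twenty plots has twenty chances of selection. Assuming roughly twenty perennials per plot, it would be picked about six times, giving 72 plants. A species in two or three plots, if picked at all, would usually contribute 12 or sometimes 24.

Pooling then matters because a range grows as more plants are measured. For normal data, I expect about 3.3 standard deviations with 12 plants, 3.9 with 24 and 4.8 with 72. Dividing by the mean removes plant size but leaves this effect intact.

So I expect scores of roughly 0.95 for widespread species against 0.65 to 0.8 for rare ones, typically 30 to 45% higher despite identical true variability. Your regression would tend to show a positive relationship created by sampling effort. I would use the average within-plot coefficient of variation, which should be near 0.2 in both groups, or subsample every species to 12 plants, which should give range scores near 0.65.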